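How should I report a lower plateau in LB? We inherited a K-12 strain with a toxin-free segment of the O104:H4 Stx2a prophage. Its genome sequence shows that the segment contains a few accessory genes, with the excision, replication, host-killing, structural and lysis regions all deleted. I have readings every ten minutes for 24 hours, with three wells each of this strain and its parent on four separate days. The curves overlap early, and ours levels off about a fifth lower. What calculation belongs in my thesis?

A hasty result would get the uncertainty wrong by counting twelve wells as twelve independent cultures. You have four biological replicates. Reading the lower plateau as reduced yield, however, is sound.

That reading becomes unsafe when K-12 carries the functional outbreak prophage or a close relative. Those lysogens can grow normally in LB and then lose most of their turbidity early in stationary phase, apparently because the prophage induces unprompted. They call for phage-to-chromosome copy measurements before any claim about metabolism. Your segment has lost the genes for excision, replication and lysis, so it cannot cause that crash. Go ahead with a standard analysis.

1. Subtract the LB blank from every reading, and check that the values lie within the reader's linear range or correct them with a dilution calibration.

2. For each well, fit a straight line to ln(OD) against time during exponential growth. The doubling time is ln(2) divided by the slope.

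3. Define yield as the mean OD over one fixed plateau window, such as the last two hours, for both strains.

4. Average the three wells for each strain within each day.

5. For each day, calculate ln(test yield/parent yield). Pairing by day helps remove variation from medium batches and incubation.

6. Take the mean and standard deviation, s, of those four values. The 95% confidence interval is the mean ± 3.18 × s/2. Exponentiate the mean and both limits to obtain the yield ratio and its interval.

7. Show the curves, and tabulate the doubling times beside that ratio.

If the interval lies below one, write that the strain carrying the segment reaches a lower OD yield in LB. Assigning the difference to a particular gene would be a separate piece of work.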